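Fluorescence lifetime probes are used to map tension in the bottom membrane of a cell on glass. The outline reads high even where the cell is not advancing, probably because the image there includes some upper membrane. Signal from next door is then credited to the membrane under study.

Selecting antibody-like proteins on cultured cells presents a related difficulty. The cells lay down matrix, and clones that grip it are harvested along with true cell binders. A plate of matrix without cells shows how much recovery needs no cell at all.

The physics differs, but neither measurement separates a structure from what lies against it.

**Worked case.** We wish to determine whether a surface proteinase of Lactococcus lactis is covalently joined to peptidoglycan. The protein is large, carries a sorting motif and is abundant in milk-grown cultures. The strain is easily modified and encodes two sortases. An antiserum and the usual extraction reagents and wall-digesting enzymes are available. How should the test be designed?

Dissolving the wall releases its neighbours along with its components. Bonded proteinase corresponds to the bottom membrane or the cell binders, and adsorbed or trapped proteinase to the upper membrane or the matrix binders. Any error will favour anchoring. In enterococci, a protein can be missing from the medium, withstand SDS and LiCl, and emerge with mutanolysin although no sortase is present. Lactococcus should be checked for the same behaviour.

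Since that pattern proves only tight association, compare the wild type with a sorting-motif mutant or a strain lacking both sortases. Collect the medium, and treat separate aliquots with buffer, 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), and mutanolysin in 0.5 M sucrose with protease inhibitors. Blot equal cell equivalents. If the mutant's protein shifts into the medium or washes, report motif-dependent or sortase-dependent anchoring. To demonstrate the bond itself, identify the peptidoglycan-linked peptide by mass spectrometry.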